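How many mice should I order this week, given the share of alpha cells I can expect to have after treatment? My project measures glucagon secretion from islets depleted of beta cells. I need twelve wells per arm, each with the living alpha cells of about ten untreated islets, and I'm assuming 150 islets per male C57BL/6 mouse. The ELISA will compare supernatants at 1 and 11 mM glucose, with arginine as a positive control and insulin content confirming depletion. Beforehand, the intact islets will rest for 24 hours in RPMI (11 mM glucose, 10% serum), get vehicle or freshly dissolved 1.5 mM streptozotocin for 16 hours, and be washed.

Twelve wells at ten islets' worth each means 120 islets for vehicle, and 120 divided by the recovered alpha cell fraction for streptozotocin. Full recovery would take two mice, half would take three, a quarter four, and a tenth nine. So I need to know how far I can trust the drug's reputation for sparing alpha cells.

That reputation comes largely from injected rodents, where the drug is cleared quickly and beta cells, rich in GLUT2, take it up much faster than their neighbours. Surviving alpha cells also stay supported by tissue and a blood supply. I expect the transporter difference to persist after a day in 11 mM glucose, and glucose at that level should compete only weakly for uptake. Fresh solution rules out a decayed stock.

The brief exposure and the tissue support are less secure. In a dish, nothing clears the drug. It decomposes in medium, so sixteen hours is not sixteen hours at full strength, but slower entry into alpha cells has longer to matter, and the chemistry can damage any cell it reaches. Mouse alpha cells also sit mainly on the outside of a beta cell core. If that core collapses, even living ones may be shed and discarded in the wash. These are risks whose size I cannot calculate, and neither planned control measures them. Insulin content only reports beta cell loss, while a small remnant could still respond to arginine.

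I would order five mice and use one first, splitting its islets between vehicle and the exact treatment, washes included. Alongside insulin content, I would disperse both groups and count viable glucagon-positive cells per starting islet, using a fixable viability dye. Their percentage among survivors would mislead, since it rises as beta cells disappear.

The remaining four mice supply 600 islets, leaving 480 for treatment. If depletion works and at least a quarter of the alpha cells are recovered, I would proceed and load wells according to that fraction. Otherwise, I would rework the exposure, starting with a short pulse, before ordering more animals.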